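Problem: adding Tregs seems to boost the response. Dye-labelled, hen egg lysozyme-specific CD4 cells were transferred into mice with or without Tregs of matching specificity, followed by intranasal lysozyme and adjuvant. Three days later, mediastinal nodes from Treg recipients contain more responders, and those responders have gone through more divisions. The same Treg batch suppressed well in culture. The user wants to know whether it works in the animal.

Repeat with harvests on consecutive days, starting with 3, 4 and 5, and read absolute responder counts and dye profiles from node, spleen and lung together. Tregs appear to keep divided cells in the node while control cells emigrate, which can reverse a single comparison. Cultured cells cannot leave. A node surplus with spleen and lung deficits points to retention. Reduced dilution and lower counts across sites, without extra death, support suppression. Retention has only indirect support, so check whether a division deficit persists when FTY720 blocks exit in both groups.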